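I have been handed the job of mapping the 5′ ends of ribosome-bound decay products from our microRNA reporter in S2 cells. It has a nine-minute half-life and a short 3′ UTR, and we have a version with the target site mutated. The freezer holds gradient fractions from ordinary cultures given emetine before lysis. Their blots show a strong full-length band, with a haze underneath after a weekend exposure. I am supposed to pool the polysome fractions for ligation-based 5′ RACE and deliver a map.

My map depends on starting with real decay intermediates. RACE will amplify something from the frozen fractions, but with so much intact RNA present, even slight handling damage could contribute misleading ends. Those cells were transcribing until harvest, constantly replacing the full-length message. Pooling more material will not improve the proportions.

I need fresh cultures in which that supply stops while existing molecules carry on decaying. The intact fraction remaining is roughly 2^(−t/half-life), so nine minutes leaves half, whereas thirty-six leaves only about 6%. One half-life is affordable, and I can leave the nucleases and the reporter as they are.

1. I will add actinomycin D to 5 µg/mL and wait nine minutes. Nothing is needed beforehand to slow elongation.
2. With that drug still present, I will add emetine to 100 µg/mL for ten minutes to prevent ribosome runoff.
3. I will lyse in hypotonic buffer with 0.2% Triton X-100, clear the extract and fractionate it on 15–40% sucrose.
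4. I will probe separately for the 5′ and 3′ parts of the coding region. Decay following behind ribosomes should give shorter polysomal species seen only with the 3′ probe. Our short UTR will help resolve them.
5. Since the enrichment has only qualitative support, mostly from one reporter, I will also try a four-minute wait and emetine alone, then choose the best fragment-to-intact ratio with enough signal.
6. I will check that actinomycin D leaves the absorbance profile unchanged. Replacing emetine with harringtonine at 2 µg/mL for five minutes should move translated RNA to lighter fractions, and the site mutant should give far fewer fragments.

Only then will I pool the fragment-rich fractions for RACE. My report will give end positions and explain that the material was deliberately enriched, so the counts cannot be read as steady-state abundances or decay rates.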